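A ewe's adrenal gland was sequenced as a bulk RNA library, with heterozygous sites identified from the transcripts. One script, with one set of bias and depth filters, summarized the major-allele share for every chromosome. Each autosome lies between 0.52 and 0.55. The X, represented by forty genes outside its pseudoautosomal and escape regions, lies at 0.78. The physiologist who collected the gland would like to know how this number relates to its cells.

A hasty conversion to cell numbers would overstate skew if the whole library were imbalanced. Following the reads back to their source shows whether that applies.

Let a fraction p of cells keep one X active. If both copies of a gene are transcribed equally when active, that chromosome supplies a fraction p of its reads. The reference allele may sit on either copy, so its share r centers on p or 1 − p. Taking x = max(r, 1 − r), with roughly normal noise, gives the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ), where μ = max(p, 1 − p).

This argument fails when something else shifts allele shares. Equal contributions from a heterozygous and a homozygous animal, for instance, give (0.5 + 1)/2 = 0.75 without any skew. But that arithmetic applies to autosomes as well, which is why a size-matched autosome at 0.60 or above disqualifies a sample.

This ewe's autosomes, treated identically, never exceed 0.55. The ordinary reading therefore holds: about 78% of the sampled cells share an active X, whose parental origin is unknown.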